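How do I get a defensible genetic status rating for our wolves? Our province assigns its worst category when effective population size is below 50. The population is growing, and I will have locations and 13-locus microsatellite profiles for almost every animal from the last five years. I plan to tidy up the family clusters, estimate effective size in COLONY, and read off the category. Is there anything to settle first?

A hasty cleanup could put your wolves in the worst category when they belong above it. In nearly fully sampled wolves, removing close kin out to 25 km instead of 10 km lowers the sibship estimate by roughly 40%, enough to turn a hypothetical 70 into about 42. You do need some pruning, since oversampled families also depress the figure. Confine it to about one home range, starting at 10 to 15 km. Remove one animal from each first-degree pair sampled within 10 km, run COLONY, and compare that estimate with 50.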